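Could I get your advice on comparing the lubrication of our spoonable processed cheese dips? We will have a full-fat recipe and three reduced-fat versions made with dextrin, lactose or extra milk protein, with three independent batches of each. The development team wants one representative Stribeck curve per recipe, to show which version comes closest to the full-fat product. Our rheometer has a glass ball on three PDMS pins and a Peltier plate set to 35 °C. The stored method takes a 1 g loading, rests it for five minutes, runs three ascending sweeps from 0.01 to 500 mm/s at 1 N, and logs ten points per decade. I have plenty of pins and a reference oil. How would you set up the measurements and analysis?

Your geometry, load and temperature are reasonable for ranking these dips, and ten points per decade is ample. The main question is what the three sweeps represent, because they all run on the same gram of cheese.

The first sweep begins with a largely intact emulsion. By the second, that material has been sheared at up to 500 mm/s, which may have broken the protein network, released fat and coated the PDMS. Your recipes will probably change by different amounts: the full-fat dip may build an oily film, while the protein version may leave a deposit. Averaging the sweeps could give a curve that describes no real state, and discarding the first as running-in could rank the residues instead of the dips. I can't tell how large this effect will be, but your stored method already records it.

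Other concerns seem smaller. Drying at 35 °C should mostly affect the exposed edge and the later sweeps. Lactose crystals could raise friction, but if they are present in the dip, that is a real product difference. Pin wear and carryover are covered by routine use of fresh pins for each loading and your oil check. Viscosity differences will shift the curves, but you need not correct for them, since the team wants to compare products at the same speed. The very slowest points may reflect elastic start-up more than sliding, so give them little weight.

Keep the stored method, but analyse the sweeps separately and build each recipe's representative curve from first sweeps only, averaging the three batches and showing their spread. Rank the versions by mean absolute difference in log friction from full fat over roughly 1 to 100 mm/s. Show the third sweeps in a companion plot, so the team can see whether the closest match survives prolonged shearing.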